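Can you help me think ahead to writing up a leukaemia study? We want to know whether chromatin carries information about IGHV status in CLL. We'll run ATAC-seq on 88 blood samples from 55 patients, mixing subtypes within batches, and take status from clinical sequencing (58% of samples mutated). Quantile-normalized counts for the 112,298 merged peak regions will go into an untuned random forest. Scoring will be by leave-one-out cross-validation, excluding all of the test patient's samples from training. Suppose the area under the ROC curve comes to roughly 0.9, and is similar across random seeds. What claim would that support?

With over a thousand regions per sample, the forest can certainly fit chance patterns in its training data. Those patterns would only inflate your score if information about the test patient leaked into training. You hold out whole patients, do no tuning, and define and normalize peaks without using the labels, so fitting noise would give an area near 0.5. Mixing subtypes within batches also stops batch from standing in for status. With 55 patients, sampling uncertainty is roughly 0.1 either way, which leaves you far above chance.

You could claim that chromatin accessibility carries substantial information about IGHV status and predicts it well in held-out patients from this cohort.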